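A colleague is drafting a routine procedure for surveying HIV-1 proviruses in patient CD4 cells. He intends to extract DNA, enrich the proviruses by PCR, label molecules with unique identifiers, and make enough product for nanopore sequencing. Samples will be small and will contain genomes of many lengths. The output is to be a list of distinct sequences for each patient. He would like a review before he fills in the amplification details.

Most people would begin by separating long and short molecules on a gel, or by diluting to one template per well, expecting short products to overrun a shared tube. He needs neither precaution. Once proviruses have been pre-amplified and tagged, four ten-cycle rounds with cleanups produce enough DNA for nanopore sequencing and keep bands from 700 bp to 10 kb. The distinct proviruses recovered have a median length similar to that from limiting dilution. Fractionation would sacrifice scarce material, and dilution would add many wells.

The procedure should start with 500 ng of DNA, LongAmp Taq and outer primers for six cycles, followed by cleanup. Four or fewer cycles are unreliable when proviruses are rare. Two cycles with nested primers then place identifiers and universal tails on both ends. A suitable cleanup here uses 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

The most important addition to his draft is the amplification schedule. He should specify four rounds of ten cycles with universal primers and ten-minute extensions at 65°C. Each round ends with a 1.0× bead cleanup and elution in 30 µl, of which 10 µl goes into fresh mix for the following round. Splitting earns its place through yield. Whether it also holds back short products is uncertain, so nobody should take it as permission to shorten extensions or omit cleanups.

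After sequencing, he should group reads by identifier pair, discard chimeric pairings, and require 15 or more reads per group for roughly 99.9% accuracy. Because a pre-amplified template receives multiple identifiers, he should merge similarly sized sequences exceeding 99.5% identity, accepting that some close relatives will be combined. The list will cover about a tenth of input copies, and neither its read counts nor its length proportions should be presented as true abundance.

I recommend approving the procedure with the four rounds written in and the samples left unfractionated.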